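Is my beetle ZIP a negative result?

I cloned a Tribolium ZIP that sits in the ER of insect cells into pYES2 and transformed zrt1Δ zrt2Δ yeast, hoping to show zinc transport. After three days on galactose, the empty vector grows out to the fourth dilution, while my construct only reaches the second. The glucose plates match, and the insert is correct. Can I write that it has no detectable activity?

Record it as unresolved. It seems that a zinc-starved host should welcome any zinc released from its ER, but such release can apparently overload the cytosol. An active transporter could therefore give exactly your plates.

Repeat the dilutions of both strains on plain galactose and on galactose with 20 µM TPEN, cutting the dose if the vector suffers. Choose TPEN because it gets inside cells, while EDTA acts mostly outside.

What matters most is whether the beetle strain reaches further down the series than it does untreated. A smaller gap caused by a weakened control does not count. Real improvement is hard to explain by expression toxicity and is consistent with zinc transport into the cytosol.

A 3 mM ZnCl₂ plate is a useful extra, although a sick strain getting sicker proves little by itself. If zinc helps, consider ER depletion instead. If neither plate changes anything, the question stays open.

This behavior is known from just one ZIP, and TPEN also binds other metals, so check any rescue with zinc add-back and a transport-dead version.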